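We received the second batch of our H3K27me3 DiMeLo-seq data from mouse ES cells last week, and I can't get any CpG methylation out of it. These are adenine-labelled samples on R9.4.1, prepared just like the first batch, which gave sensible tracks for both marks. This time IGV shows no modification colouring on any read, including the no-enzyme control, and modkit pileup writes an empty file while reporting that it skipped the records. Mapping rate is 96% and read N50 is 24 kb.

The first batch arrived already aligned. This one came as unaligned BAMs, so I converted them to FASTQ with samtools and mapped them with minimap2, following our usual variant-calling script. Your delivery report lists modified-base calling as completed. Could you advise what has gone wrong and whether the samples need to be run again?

The modification calls were almost certainly dropped during your FASTQ conversion, and the samples shouldn't need running again. The calls are stored in the BAM's MM and ML tags, which samtools fastq discards by default. Your first batch skipped that step.

To confirm, run this on both a delivered BAM and your aligned one:

`samtools view file.bam | head -100 | grep -c 'M[Mm]:Z:'`

If only the delivered file has tags, realign it with them carried through:

```
samtools fastq -T MM,ML unaligned.bam |
  minimap2 -ax map-ont -y -Y ref.fa - |
  samtools sort -o aligned.bam
samtools index aligned.bam
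```

Here -T exports the tags, -y copies them into the alignments, and -Y prevents hard clipping. Skip any trimming in your usual script, because the tags depend on the original read sequence.

- If the tags are spelled Mm and Ml, use those names with -T, then run modkit update-tags.
- If your aligned file has tags but is still skipped, trimming or clipping is the likely cause, and the same realignment should fix it.
- If the delivered file has none, send us the run ID so we can repeat the calling from raw signal.

Try a small subset first with modkit summary, checking that both adenine and cytosine calls appear and that the calling model matches batch one.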